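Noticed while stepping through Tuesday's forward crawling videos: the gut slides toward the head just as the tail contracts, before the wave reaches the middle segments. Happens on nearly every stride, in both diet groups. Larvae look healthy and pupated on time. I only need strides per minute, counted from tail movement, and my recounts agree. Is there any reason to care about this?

No, this is normal and won't affect your counts. You're seeing visceral pistoning, in which the gut moves forward as the tail contracts, ahead of the body wall wave. Heckscher, Lockery and Doe described it in Drosophila larvae in 2012.

Each tail contraction that starts a forward wave still marks one stride, so keep counting as you are, using the same tail landmark in both diet groups. There's no need to rescore Tuesday's videos.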